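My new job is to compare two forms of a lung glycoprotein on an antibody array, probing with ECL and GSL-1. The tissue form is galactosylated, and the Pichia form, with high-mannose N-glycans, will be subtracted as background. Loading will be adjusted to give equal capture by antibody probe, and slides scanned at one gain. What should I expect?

Unequal capture would be most people's first thought, but the loading adjustment handles it. What bothers me is subtracting a whole second material as though it contributed nothing. Whatever it does contribute comes off my answer. Bare steel does this in tests of antiviral coatings, where it can lower virus recovery so far that a good coating shows no benefit.

With the Pichia form as my steel, I could get zero or less and wrongly doubt the tissue form's galactose. ECL and GSL-1 can bind yeast protein that shows only high-mannose glycans, sometimes more than they bind galactosylated protein. Nobody has proved why, and it isn't seen consistently between labs, so I'll check a dilution series of both forms against buffer before subtracting anything.

For background I'll use digested tissue protein: β1-4-galactosidase for ECL, and α-galactosidase with α-N-acetylgalactosaminidase for GSL-1. After verifying removal and capture, I'll accept a signal only if the mock digest stands more than three standard deviations above the digested mean.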